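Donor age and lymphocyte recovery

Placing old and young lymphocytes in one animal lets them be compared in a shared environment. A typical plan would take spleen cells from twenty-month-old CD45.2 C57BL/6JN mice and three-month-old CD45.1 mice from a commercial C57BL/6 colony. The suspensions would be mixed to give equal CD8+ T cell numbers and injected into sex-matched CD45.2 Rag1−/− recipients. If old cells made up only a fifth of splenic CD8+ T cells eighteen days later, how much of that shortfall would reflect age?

The design cannot say, because donor strain changes along with age. Among wild-type C57BL/6J splenocytes transferred 1:1 into CD45.2 Rag1−/− hosts, CD45.2 CD8+ cells are outnumbered severalfold by CD45.1 cells in the day 18 spleen. CD4+ T and B cells stay even and so give no warning. Other colonies need their own test, but a similar imbalance here could account for the whole apparent effect of aging.

Begin by competing young wild-type mice from the two colonies in four or five recipients. Score each recipient's CD8+ cells as L = log2(R at harvest/R at injection), where R is CD45.2 divided by CD45.1. Values repeatedly close to zero justify using the injected mixture as the reference.

If the values shift, run a young-versus-young group beside every old-versus-young group, with the same competitor suspension, host stock, sex, dose and harvest day. The first adjustment to try is subtracting the young group's mean L from the old group's, which treats strain and age effects as multiplying. Base the estimate of aging on that difference.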